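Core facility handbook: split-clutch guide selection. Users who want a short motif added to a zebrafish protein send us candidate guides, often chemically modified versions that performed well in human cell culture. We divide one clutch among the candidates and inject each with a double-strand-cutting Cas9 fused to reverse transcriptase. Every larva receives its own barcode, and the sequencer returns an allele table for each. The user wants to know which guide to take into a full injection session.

1. **Include a pegRNA with a homology arm.** This choice matters most. An armless guide, called a springRNA, leaves the second junction to end joining. An arm probably aligns that junction by annealing, and usually gives several times more exact insertions.

2. **Check the extension.** After the scaffold come about 13 nt of homology template, the reverse complement of the insert, and a 10–13 nt primer-binding site. The template and binding site are reverse complements of the PAM-containing strand immediately downstream and upstream of the cut, respectively. Begin short, because longer extensions can perform worse.

3. **Credit an abasic spacer with no extra yield.** It limits copying into the scaffold, but the gain in exact insertions familiar from human cells has not been evident in embryos. Never count scaffold-bearing reads as recoverable successes.

4. **Match delivery to the insert.** For 3 bp, mRNA gives similar yield to ribonucleoprotein with fewer indels. For longer motifs, try ribonucleoprotein first. Use end-protected synthetic guides to resist degradation, inject at the one-cell stage, and incubate at 32°C.

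5. **Sequence about ten individuals per candidate.** Injections vary, so keep them separate. Sort reads into exact, imprecise-insertion, indel-only and unedited classes.

6. **Rank by yield, which is exact reads over all reads.** Also report precision, which is exact reads over edited reads. A spacer can raise precision by shrinking its denominator while supplying no additional correct alleles.

7. **Test transmission separately.** Sequence offspring, because larval tissue does not establish what the germline carries.

8. **Tell users the limits.** This guidance rests on few loci, and a small spacer benefit remains possible, so each target needs its pilot. The nickase PE2 is preferable when avoiding indels outweighs efficiency. SpringRNAs keep guides manageable for long inserts, but expect low yields.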